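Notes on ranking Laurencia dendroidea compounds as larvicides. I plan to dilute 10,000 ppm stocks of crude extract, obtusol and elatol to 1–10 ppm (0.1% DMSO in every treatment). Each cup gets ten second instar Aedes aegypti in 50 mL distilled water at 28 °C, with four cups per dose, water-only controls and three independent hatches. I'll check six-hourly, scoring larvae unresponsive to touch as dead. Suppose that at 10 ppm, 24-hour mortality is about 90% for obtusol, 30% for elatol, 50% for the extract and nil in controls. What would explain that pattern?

Your controls lack DMSO, so it is worth asking whether the solvent contributes to the deaths. At 0.1%, it is well below the percent-level concentrations at which appreciable larval mortality would be expected. It is also identical in every treatment, so it cannot produce the gap between 90% and 30%. Good survival at 1 ppm would confirm this, as would a few solvent-only cups.

Dosing by mass could also distort a ranking, but obtusol is the heavier molecule. At 10 ppm it is roughly 24 µM against 30 µM for elatol, so a molar comparison slightly strengthens its lead.

The likeliest explanation is that obtusol is the more potent larvicide under these conditions. Both compounds are lipophilic halogenated sesquiterpenes, and their structural differences could affect uptake, detoxification or action at a target, although mortality alone won't tell you which. The extract's intermediate activity fits a mixture of active compounds diluted by less active material, with no need to invoke synergy. I would report obtusol first, the extract second and elatol third at 10 ppm and 24 hours, then use your dilution series to estimate LC50 values, extending above 10 ppm for elatol and the extract.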